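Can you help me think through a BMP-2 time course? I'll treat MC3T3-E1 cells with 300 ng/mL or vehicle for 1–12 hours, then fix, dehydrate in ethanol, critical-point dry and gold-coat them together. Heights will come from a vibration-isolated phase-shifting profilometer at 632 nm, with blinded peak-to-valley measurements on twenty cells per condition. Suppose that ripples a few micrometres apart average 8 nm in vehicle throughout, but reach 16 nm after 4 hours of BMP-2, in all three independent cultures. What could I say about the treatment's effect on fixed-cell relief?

You could say that BMP-2 roughly doubles the peak-to-valley height of the surface ripples on fixed, dried MC3T3-E1 cells, from about 8 to 16 nm at 4 hours.

With features this shallow, it is natural to ask whether height noise could produce them. A vibration-isolated phase-shifting instrument typically has noise of roughly a nanometre or less on a reflective surface such as gold, well below both the ripples and the 8 nm difference. Ripples a few micrometres apart are also within the lateral resolution of an ordinary high-magnification objective. Peak-to-valley readings can be inflated slightly by noise, but that applies to both groups. To explain your result, noise would have to be several times larger and selectively affect the treated cells in all three cultures.

Processing the samples together, measuring blind and seeing a steady vehicle baseline all support attributing the difference to treatment. Report the mean for each culture and time point, with the three cultures as your independent replicates, and describe it as an approximately twofold increase in fixed-cell relief.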